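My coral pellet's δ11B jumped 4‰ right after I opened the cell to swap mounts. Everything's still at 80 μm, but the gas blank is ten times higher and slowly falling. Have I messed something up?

Probably not. Opening the cell lets in moist air and disturbs boron-bearing deposits, and a falling blank suggests this is flushing out. Meanwhile, a large, changing background is hard to subtract and can shift δ11B by several per mil.

Keep the helium flowing for 30 to 60 minutes, until the blank is stable and near its old level. Then check the tuning and run your glass standard and pellet alternately three times. If the pellet is back to normal, carry on. Otherwise, check these in order:

1. If the blank levels off high, the new mount is probably dirty or outgassing. Sonicate it in ultrapure water, dry it thoroughly and make sure the epoxy has cured. Purging without it will confirm the source.
2. If sensitivity is down or unstable, suspect an air leak. Clean and reseat the door O-ring, then repeat the purge.
3. If the blank and glass recover but the pellet doesn't, check its height and focus, then pre-ablate a fresh area, since pellets pick up surface contamination easily.

Start a new bracketing sequence, because mass bias can shift when the cell is opened, and rerun anything measured while the blank was falling. Data fully bracketed before the swap are fine. Next time, keep the pellet and mounts in a desiccator overnight and load as many together as you can.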